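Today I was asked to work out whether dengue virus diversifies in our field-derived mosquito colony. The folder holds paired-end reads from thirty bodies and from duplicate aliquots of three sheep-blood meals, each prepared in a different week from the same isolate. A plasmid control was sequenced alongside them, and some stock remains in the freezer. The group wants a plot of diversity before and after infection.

Ordinarily I would set an error threshold from the plasmid, keep variants found in both duplicates and compare meals with bodies. The flaw is that the plasmid never touched blood, while duplicates share whatever happened to their batch. Guanine may oxidize in blood and be read as U. Once copied into cDNA, that error can survive quality, mate-overlap and strand-bias filters. A baseline inflated several-fold could hide the diversification I'm looking for.

First, I'll call each sample separately at equal depth, keeping low-frequency variants and using the plasmid only for general background.

Second comes the decisive part, a table of all twelve substitutions in genome orientation, with G>U and C>A separate. For each X>Y, I need a variant count and a rate, which is Y observations at consensus X positions over the summed depth at those positions.

Third, I'll compare the three weeks with one another and with the bodies, and plot calls along the genome, colored by type. Rare, dispersed G>U enriched only in meals would suggest damage. An excess everywhere would send me to a shared step such as library preparation. Similar spectra would mean no correction.

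Fourth, if a meal is affected, I'll substitute an unaffected week's meal or have the frozen stock sequenced. My last resort is dropping G>U within the frequency band showing the excess, in bodies too, and flagging those calls because some may be real. A blanket 2% cutoff could erase most genuine input variation.

Fifth, I'll recompute every sample's diversity with and without G>U, using 1 − Σp² per site for allele frequencies p. I'll also redo raw-count Shannon entropy, which can look reassuringly steady despite this bias. Do the meals now agree better, and does their difference from the bodies remain?

The evidence for this artifact is narrow and oxidation is unproven, so I'll describe any filtering as a precaution and show the spectra behind it.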